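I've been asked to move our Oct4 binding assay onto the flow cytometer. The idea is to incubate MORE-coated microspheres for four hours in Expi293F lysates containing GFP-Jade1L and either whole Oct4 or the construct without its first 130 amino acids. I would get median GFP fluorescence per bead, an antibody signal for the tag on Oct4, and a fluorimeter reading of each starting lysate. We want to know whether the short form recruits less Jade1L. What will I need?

The cytometer only sees what is left after four hours, and that is my main concern. The short construct appears to be degraded in this lysate during incubation with DNA beads. If I relied on ice and our normal protease inhibitors, I could get dim beads and blame the missing domain, while my starting samples looked fine.

MG-132 appears to block that loss, so I need a 10 mg/mL stock in DMSO. Diluting it 1:500 gives 20 µg/mL, which goes into the lysates and into the dilution and binding buffers. I can't fix missing bait in the analysis.

I also can't compare raw GFP medians, because whole Oct4 lowers co-expressed Jade1L and the short form doesn't. I'll divide each median by its lysate's starting fluorescence, then subtract the ratio from a Jade1L-only lysate to remove its weak binding to MORE. I'll compare samples with similar Oct4 tag signals, below saturation.

The first line on my bench sheet will be to add MG-132 and cocktail to every tube, controls too, before any microspheres.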